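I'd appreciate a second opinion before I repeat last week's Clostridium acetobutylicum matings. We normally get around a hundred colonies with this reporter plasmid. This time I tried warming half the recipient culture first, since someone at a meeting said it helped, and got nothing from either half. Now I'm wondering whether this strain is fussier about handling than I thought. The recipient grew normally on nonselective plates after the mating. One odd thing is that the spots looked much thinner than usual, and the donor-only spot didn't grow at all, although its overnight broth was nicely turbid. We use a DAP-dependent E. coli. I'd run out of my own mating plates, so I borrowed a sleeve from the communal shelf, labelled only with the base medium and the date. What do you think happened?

I think the borrowed plates had no DAP. Your donor grew in broth but not in its own spot, which is just what a DAP auxotroph does on unsupplemented agar. It would also have lysed in the mixed spots, explaining the thin growth and the lack of transfer in both halves. The recipient grew normally afterwards, so nothing here suggests it's fussy about handling.

The less likely possibility is that the plates contained an antibiotic that stops the donor but spares the recipient. Fresh plates fix either problem, so I'd do this:

1. Pour your usual mating medium with DAP at your normal concentration, typically 0.3 mM or about 57 µg/mL, added from a filter-sterilized stock once the agar has cooled to about 50°C. Prereduce the plates as usual.
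2. If any borrowed plates remain, streak the donor on one as it is, one spread with DAP, and one of your fresh plates. Rescue by DAP confirms the diagnosis overnight. Growth only on your own plate points to an inhibitor or another fault in that sleeve.
3. Repeat the mating with your standard, unwarmed recipient, keeping the donor-only spot. Wash the donor gently to remove antibiotic, and leave DAP out of the selection plates afterwards.

You can run the plate check alongside the repeat, so it needn't cost you a day. If the donor fails even on fresh plates, make new DAP stock and restreak it from the freezer, checking that it grows with DAP and not without. If it grows well but you still get no transconjugants, check the plasmid and the selection plates next, including any protective methylation your usual protocol relies on.

Last week's result says nothing about warming, because neither half had a working donor. If you're still curious, split the culture again and compare colonies per surviving recipient, though with your usual hundred colonies you may not need the extra step.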